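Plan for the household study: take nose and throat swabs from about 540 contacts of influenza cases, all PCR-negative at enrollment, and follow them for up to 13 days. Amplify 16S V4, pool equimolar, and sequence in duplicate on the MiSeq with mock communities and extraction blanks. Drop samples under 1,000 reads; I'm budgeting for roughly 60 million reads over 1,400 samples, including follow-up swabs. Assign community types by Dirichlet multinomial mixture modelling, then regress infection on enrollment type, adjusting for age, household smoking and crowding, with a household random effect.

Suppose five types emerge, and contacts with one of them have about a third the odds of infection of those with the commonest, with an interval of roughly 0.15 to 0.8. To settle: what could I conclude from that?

Depth will vary widely above the 1,000-read floor, which could matter if it decided community type. However, the budget averages roughly 40,000 reads per sample, a thousand reads usually captures the dominant taxa that define types, and the model allows for each sample's total count. A few shallow swabs may be misassigned, but enrollment depth has little reason to track later infection, so this is very unlikely to create a threefold difference.

I could conclude that contacts with this type had lower adjusted odds of infection than those with the commonest, by roughly 20–85%. The community preceded detectable infection, making it a candidate marker of lower susceptibility, without establishing that the bacteria themselves protect.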